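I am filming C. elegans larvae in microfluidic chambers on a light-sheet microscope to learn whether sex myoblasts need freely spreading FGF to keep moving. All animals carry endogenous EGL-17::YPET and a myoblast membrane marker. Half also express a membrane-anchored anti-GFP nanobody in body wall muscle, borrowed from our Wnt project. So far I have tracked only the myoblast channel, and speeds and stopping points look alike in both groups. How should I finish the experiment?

Matching tracks arise either when cells can do without dispersing ligand or when the trap never removed any. Filming cannot separate these explanations unless you also image the ligand. Muscle Morphotrap works for Wnt yet can fail to capture EGL-17::YPET, despite the compatible tag, for unknown reasons.

First, look for YPET on muscles near the source cells, compared with animals lacking the trap. If none accumulates, replace the nanobody with the ligand's own receptor, using a single copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. The isoform matters, because 5B serves LET-756.

Repeat the capture check, correcting for gut autofluorescence. Receptor capture is established for mNeonGreen-tagged ligand, so confirm it for YPET. Inspect the muscles too, since an intact receptor might signal.

Then film until migration should be complete. Expect only about half the myoblasts to be misplaced, mostly posteriorly, because depletion is partial. Finally, compare ligand within correctly positioned myoblasts in sink and control animals at matched stages. Cells that stop short are farther from the source, which itself affects uptake.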